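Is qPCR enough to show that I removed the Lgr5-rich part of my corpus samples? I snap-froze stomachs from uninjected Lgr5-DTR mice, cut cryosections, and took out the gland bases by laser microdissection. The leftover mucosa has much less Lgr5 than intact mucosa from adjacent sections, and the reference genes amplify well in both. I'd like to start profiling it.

Yes. Report 2^−ΔΔCt relative to the intact mucosa and carry on.

Lgr5 can mislead after several days of toxin dosing in living mice, when surviving cells apparently upregulate it enough to conceal almost total chief cell loss. Ablation then needs confirming by gastric intrinsic factor staining. Results vary among labs, so compare both readouts if you ever dose animals.

Your tissue was frozen before anything was removed, so no remaining cell could respond by making new transcripts. The decrease means that you cut away Lgr5-rich tissue, as intended.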